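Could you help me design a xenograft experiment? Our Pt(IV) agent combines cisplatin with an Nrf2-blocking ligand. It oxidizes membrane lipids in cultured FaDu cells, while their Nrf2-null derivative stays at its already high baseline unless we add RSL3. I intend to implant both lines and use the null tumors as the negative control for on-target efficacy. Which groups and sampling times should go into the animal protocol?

First establish in culture that the null line is a valid control. Your agent must be reduced to liberate either component. Losing Nrf2 can cut cystine import through SLC7A11 and may slow that step, so null tumors could fail to respond for lack of active drug. The high baseline could coexist with slow activation, and RSL3 shows only that the signal can climb.

1. Expose both lines to vehicle, agent, free cisplatin, free ligand, and cisplatin plus ligand at matched doses. Cisplatin skips reduction. If it works in null cells where the agent fails, suspect uptake or activation.
2. Sample at several times, such as 3, 8 and 24 hours, and follow viability longer. Cells that are quiet early may still die later.
3. Record peroxidation baselines with fold changes. Measure absolute glutathione and calculate depletion as 1 − treated/vehicle. This is context only, because protein cysteines can be the main reductant.
4. Put most of your effort into comparing uptake and release between genotypes. Quantify total cellular platinum by ICP-MS, then intact agent and liberated ligand by LC-MS. Platinum totals alone count inactive prodrug too.
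5. Add Nrf2-overexpressing cells to probe the target without starving activation. A smaller but persistent response suggests partial dependence.
6. Reports conflict on whether Pt(IV) drugs need glutathione, and this concern may not hold for yours. Check by repeating the uptake and release assays in parental cells depleted with buthionine sulfoximine.

If uptake and release match between genotypes, your result supports target dependence. Go ahead with vehicle, agent and cisplatin groups for each tumor type, using the time course to guide pilot sampling and confirming release in tumor tissue. If null cells take up or release less, they cannot serve as a clean on-target control, and you should build the comparison around the overexpressing line.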